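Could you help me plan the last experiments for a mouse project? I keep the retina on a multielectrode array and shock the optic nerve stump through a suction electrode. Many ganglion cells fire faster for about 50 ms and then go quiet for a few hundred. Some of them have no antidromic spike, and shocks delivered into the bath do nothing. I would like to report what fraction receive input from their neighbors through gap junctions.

Hold off on counting the excited cells as coupled. Nerve stimulation may briefly change a cell's own excitability, which neither missing antidromic spikes nor your bath control excludes.

Record the same cells before and during 100 µM meclofenamic acid, comparing each phase separately with pre-shock firing. If the pause disappears, the gap-junction blocker has acted. If the early firing persists, coupling alone is unlikely to explain it, and the pause is your better evidence of feedback. That expectation rests on limited salamander evidence, and blockade can be incomplete, so check it in mouse and describe intrinsic excitability only as plausible.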